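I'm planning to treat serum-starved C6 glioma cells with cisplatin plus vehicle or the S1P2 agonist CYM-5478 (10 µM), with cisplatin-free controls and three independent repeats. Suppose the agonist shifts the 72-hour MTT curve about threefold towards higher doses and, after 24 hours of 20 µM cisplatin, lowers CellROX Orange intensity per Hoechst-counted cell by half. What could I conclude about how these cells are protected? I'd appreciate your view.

I'd start with what differs between your two arms besides protection. In serum-starved cells, an S1P2 agonist could change growth or MTT reduction by itself. Your cisplatin-free controls deal with most of this, provided you normalise each curve to its own baseline. A constant change in signal per cell then cancels and cannot move the midpoint threefold. Slower cycling could reduce cisplatin sensitivity without cancelling, but starvation leaves less room for that, and a large effect should show in your cisplatin-free cell counts.

The compound could also scavenge oxidants directly. To halve the signal that way, though, 10 µM would have to compete for a day with millimolar glutathione and efficient peroxidases. That would take catalytic or unusually potent radical-trapping chemistry, which there is no particular reason to expect here. I consider it much less likely than signalling.

The comparison that matters more is between cells at different stages of injury. Dying cells generate oxidants, so almost anything that protects them, including lower platinum uptake or weaker apoptotic signalling, could lower CellROX at 24 hours. Dividing by Hoechst counts corrects for cell number but not for this. It leaves your measurement valid, while limiting what it says about cause.

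You could conclude that CYM-5478 makes these cells about threefold less sensitive to cisplatin by MTT, and that this protection is accompanied by lower oxidative stress. That is consistent with S1P2 signalling limiting oxidant production, which is a reasonable working model, although the two results alone establish neither receptor dependence nor that lower oxidants cause the protection. Loss of both effects after S1P2 knockdown, supported by the antagonist JTE-013, would establish the receptor's role. A CellROX decrease before death markers appear, with unchanged platinum-DNA adducts and similar protection from a non-thiol antioxidant, would support the causal link.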